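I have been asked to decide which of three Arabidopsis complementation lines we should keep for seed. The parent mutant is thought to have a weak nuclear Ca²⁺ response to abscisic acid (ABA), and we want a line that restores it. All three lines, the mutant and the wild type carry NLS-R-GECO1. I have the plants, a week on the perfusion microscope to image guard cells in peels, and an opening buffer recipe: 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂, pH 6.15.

A rushed comparison could make me call a line rescued when it is not. The 20 µM CaCl₂ in that recipe can set nuclei fluctuating even with so much potassium present, and a poor ABA responder may still produce those fluctuations normally. I would count them as responses. They would also raise my baseline and shrink the normalized amplitudes. Since real ABA peaks are irregular too, I cannot expect to sort this out afterward. I need to leave calcium out of the recording buffer.

That advice comes from one laboratory, so I will first run full-length recordings with and without CaCl₂, including a switch to vehicle alone. Traces without calcium should be flat. If they wander, I will look for carryover and focus drift. I also need to see that the wild type still responds to ABA.

For the real samples, I will open stomata in the complete recipe for three hours in light. I will then mount each peel and perfuse it with 10 mM MES, 50 mM KCl and 1% sucrose at pH 6.15, without a chelator. Waiting peels can stay in full buffer, since long withdrawal might weaken their responses.

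I will take a frame every ten seconds through five minutes of baseline and 45 minutes of 20 µM ABA. The ABA goes into the baseline buffer, or returning calcium would become a second stimulus. A final five minutes in 100 mM CaCl₂ will tell me whether silent nuclei have a working sensor.

For each nucleus, I will calculate y = (F − F₀)/F₀, with F₀ averaged over the 30 baseline frames. I will count rises and falls of at least 0.5 as peaks, provided that clears my noise, and sum (y₁ + y₂)(t₂ − t₁)/2 over consecutive frames for the area. A line worth keeping should exceed the mutant and approach the wild type.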